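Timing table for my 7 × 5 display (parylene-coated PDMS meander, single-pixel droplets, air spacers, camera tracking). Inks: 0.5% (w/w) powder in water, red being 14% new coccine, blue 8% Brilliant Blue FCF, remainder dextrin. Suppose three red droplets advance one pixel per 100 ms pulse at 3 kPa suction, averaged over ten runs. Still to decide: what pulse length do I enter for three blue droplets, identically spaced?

The distance moved per pulse depends on the applied suction, the viscous resistance of the droplets and the capillary resistance at their menisci. With the same channel, droplet count and air spacing, the timing can change only if the inks differ in viscosity or wetting.

Viscosity is an unlikely source of difference. The red ink contains 0.07% dye and 0.43% dextrin, while the blue contains 0.04% dye and 0.46% dextrin. Both are 99.5% water with almost the same amount of carbohydrate, so their viscosities should agree to roughly 1%, equivalent to about a millisecond of pulse length.

Wetting deserves more thought, because three droplets have six menisci and Brilliant Blue FCF is somewhat more amphiphilic than new coccine. However, it is a highly soluble sulfonated dye present at only about 0.5 mM, and any lowering of surface tension should be a few percent at most. Even if capillary resistance took up half of the 3 kPa, that would change the speed by only a few percent, whereas misplacing a droplet in one step would take tens of percent. The parylene also prevents appreciable uptake into the PDMS. Small offsets could accumulate over many steps, but that applies to red as well, and the camera will show them.

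Enter 100 ms at 3 kPa for the three blue droplets, the same as for red.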